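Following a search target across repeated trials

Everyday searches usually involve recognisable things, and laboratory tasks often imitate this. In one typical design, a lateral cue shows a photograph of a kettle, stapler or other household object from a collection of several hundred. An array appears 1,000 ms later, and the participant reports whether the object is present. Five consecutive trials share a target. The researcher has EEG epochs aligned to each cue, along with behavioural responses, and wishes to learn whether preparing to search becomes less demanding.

The crucial decision is what to call the late activity. With simple shapes, a declining late positive component (LPC) is taken to signal easing demand. Photographs, however, tend to evoke a frontocentral negative slow wave at the same latency. Repetition reduces it, driving voltage upward. An LPC reading then suggests that people work harder as they improve, and a purely parietal measurement may overlook the change.

Begin with an averaged-mastoid reference and a 200 ms pre-cue baseline. Merge target sides, but keep any shape trials apart, since opposing trends can cancel. With repetitions collapsed, examine Fz, Cz and Pz individually and map 475–700 ms. Positivity over centroparietal scalp points to an LPC, and sustained negativity over frontocentral scalp points to the slow wave. Weigh distribution alongside sign, which is reference-dependent.

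Quantify the slow wave as signed mean Cz voltage across that interval, per participant and repetition. Positive peaks and rectified area are unsuitable. Make separate measurements of the novelty-related N2 (Cz, 200–250 ms) and familiarity-related N400 (350–450 ms, electrodes chosen from the collapsed map). Both are usually most negative at first viewing.

Evaluate repetition by Greenhouse–Geisser-corrected ANOVA, combining only presentations after the second if needed. Then calculate the later-presentation average minus the first. A positive difference signifies a reduced slow wave. If its map and course over repetitions resemble the N400's, persisting familiarity effects may explain it.

Corroborate memory claims with performance and contralateral delay activity (contralateral minus ipsilateral, PO7/8 and P7/8, 300–1000 ms), which should diminish. Omit the 200–300 ms N2pc, which enlarges after first viewing, and do not count on the frontal P170 to demonstrate long-term storage.

Support for this account is still narrow. The wave is not a pure index of effort, and which property of photographs produces it is unknown. A few endlessly reused pictures may behave differently, so inspect each new dataset afresh.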